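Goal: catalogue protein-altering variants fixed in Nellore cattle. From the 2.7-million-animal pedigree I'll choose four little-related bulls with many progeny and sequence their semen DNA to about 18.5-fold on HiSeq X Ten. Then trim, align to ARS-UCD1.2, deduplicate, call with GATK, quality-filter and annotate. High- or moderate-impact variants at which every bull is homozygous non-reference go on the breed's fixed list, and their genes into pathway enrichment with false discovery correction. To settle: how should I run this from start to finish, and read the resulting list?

Let's start with what four bulls give us: eight copies of each autosome. At 18.5-fold we can call their genotypes well, but an allele at frequency p appears fixed with probability roughly p to the eighth power. That is 43% at a frequency of 0.9, 17% at 0.8 and 6% at 0.7. Nellore carries many variants in that range, so a substantial part of our list will still be segregating. Eight copies out of eight only establish a frequency above about 0.69 at 95% confidence, however large the pedigree or influential the sires.

Next we should ask what non-reference means. ARS-UCD1.2 comes from a taurine Hereford, whereas Nellore is indicine. Many hits will be general indicine differences, or sites where the Hereford carries the unusual allele. Long, variable genes will collect more hits, so enrichment can pass false discovery correction without reflecting selection.

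So we can run the pipeline, but its output is a candidate list shared by four bulls, and it cannot establish fixation. We trim, align, deduplicate, genotype jointly, require a confident call with roughly ten or more reads in every bull, mask poorly mapping regions, treat X separately and annotate. Then we check candidates in broadly sampled Nellore, using existing genomes or targeted genotyping. Finding no reference allele in about 30 unrelated animals supports a frequency above 95%, and about 150 supports 99%. We compare survivors with other indicine and taurine breeds, inspect high-impact calls for reference or annotation errors, and only then run enrichment against callable genes, allowing for coding length.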